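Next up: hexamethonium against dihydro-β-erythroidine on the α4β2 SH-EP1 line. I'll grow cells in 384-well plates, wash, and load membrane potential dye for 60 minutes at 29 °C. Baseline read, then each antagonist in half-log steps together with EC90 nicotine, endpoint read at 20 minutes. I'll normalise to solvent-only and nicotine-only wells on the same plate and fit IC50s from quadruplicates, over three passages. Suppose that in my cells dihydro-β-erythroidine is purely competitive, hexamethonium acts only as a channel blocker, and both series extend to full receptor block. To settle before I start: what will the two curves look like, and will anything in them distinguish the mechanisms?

If this experiment misled despite clean controls, the likeliest cause would be reading mechanism into curve shape. Solvent-only and nicotine-only wells fix the ends of the scale, but cannot show how receptor block maps onto fluorescence between them. The dye reports voltage, which saturates as conductance rises, so many receptors may need to be blocked before the signal falls. This can shift either IC50 and alter either slope enough to make Hill coefficients mechanistically uninformative. It should not prevent either curve from reaching baseline at full block.

Timing is also hidden from those controls. Hexamethonium needs open channels, so co-addition may allow a brief depolarisation before block develops, while desensitisation and dye redistribution continue. To leave a false plateau, that early signal would have to persist for 20 minutes after the receptor current stopped. Membrane potential and these dyes normally relax over seconds to a few minutes, so a modest shift in apparent potency is much more likely than a different curve type. A kinetic read of a few wells would check this cheaply.

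Both antagonists should therefore give descending sigmoids, from about 100% of the nicotine response to about the solvent-only level. Dihydro-β-erythroidine will probably have the lower IC50, although competition with EC90 nicotine will place it well above its binding constant. Nothing in the position, slope or floor of these curves will reliably distinguish the mechanisms, and the plan is sound for measuring IC50s under these conditions.

Separating the mechanisms requires varying nicotine at several fixed antagonist concentrations. Dihydro-β-erythroidine should shift the nicotine curve rightward with a recoverable maximum. Hexamethonium should depress the maximum, though receptor reserve may make low concentrations look surmountable, so the series should include strongly blocking ones.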